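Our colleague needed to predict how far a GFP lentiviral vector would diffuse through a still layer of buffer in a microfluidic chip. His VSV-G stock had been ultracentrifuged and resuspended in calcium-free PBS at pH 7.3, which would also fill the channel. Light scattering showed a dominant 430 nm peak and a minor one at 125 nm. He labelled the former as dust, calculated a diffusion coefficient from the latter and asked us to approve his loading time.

Keeping only the virion-sized peak is customary, but it may ignore much of the vector. VSV-G particles can cluster when serum protein is scarce, and 430 nm clusters would need roughly three and a half times longer to diffuse equally far. He should titrate serum into several vector dilutions below pH 7.4, alongside serum-only blanks. If the large peak collapses and the signal then survives 0.2 µm filtration, clustering is the likely explanation. He should then model both populations, without treating intensities as particle counts, or load dispersed vector.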